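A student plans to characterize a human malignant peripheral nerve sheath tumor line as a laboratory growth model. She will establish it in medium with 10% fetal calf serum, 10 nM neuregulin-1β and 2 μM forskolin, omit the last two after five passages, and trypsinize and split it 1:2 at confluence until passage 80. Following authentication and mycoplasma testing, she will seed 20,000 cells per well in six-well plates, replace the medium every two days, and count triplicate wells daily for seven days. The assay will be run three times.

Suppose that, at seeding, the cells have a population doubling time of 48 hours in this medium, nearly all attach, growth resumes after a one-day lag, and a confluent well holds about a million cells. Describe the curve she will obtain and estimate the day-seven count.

The count depends on the starting number, the time spent dividing and whether anything limits growth during the week.

Passage history is one consideration. Eighty 1:2 splits represent roughly 80 population doublings, enough to select faster clones or exhaust cells with a finite lifespan. However, the 48-hour doubling time applies at seeding and in this medium, so it already includes those effects and the much earlier withdrawal of neuregulin and forskolin. Substantial further change within three doublings is unlikely. Even a subclone making up 1% of the cells and doubling twice as fast would add only about 7% to the final count. Passage history limits extrapolation to the original tumor but leaves this prediction intact.

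Crowding or nutrient depletion could flatten the curve, but six days of growth gives only an eightfold increase, reaching about 16% of confluence. With fresh medium every two days, neither should matter.

The curve will therefore stay near 20,000 cells through day one and then rise exponentially, following N = 20,000 × 2^((t − 1)/2), with t in days after seeding. Expected counts are about 28,000 on day two, 40,000 on day three, 57,000 on day four, 80,000 on day five and 113,000 on day six. On a logarithmic axis, this is a short flat segment followed by a straight line, with no plateau. The day-seven count should be roughly 160,000 cells per well.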